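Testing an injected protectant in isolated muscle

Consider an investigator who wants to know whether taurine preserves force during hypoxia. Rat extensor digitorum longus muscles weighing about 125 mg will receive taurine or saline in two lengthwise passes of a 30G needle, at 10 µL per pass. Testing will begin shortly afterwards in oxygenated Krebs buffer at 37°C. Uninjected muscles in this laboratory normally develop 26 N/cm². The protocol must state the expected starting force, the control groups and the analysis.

The expected force of the saline group is approximately 0.7 times the uninjected force, or 18 N/cm² here. An estimate based on the needle's share of the muscle's cross-section would give about 25 N/cm² and make properly injected preparations look like failures. The loss comes from the needle procedure, and 20 µL of saline adds no detectable cost. One untested explanation is that a lengthwise track crosses many short, oblique fibers, disabling each one it punctures.

1. Set expectations from the reduced value. Tolerated solutions may leave only about 16–17 N/cm² here, so such readings alone do not show that taurine is harmful.

2. Run a pilot with untreated, needle-only and saline muscles, matched for handling time. The drop from the first group to the second measures puncture, and that from the second to the third measures fluid. Replace 0.7 with the measured saline-to-untreated ratio, and assess taurine against saline.

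3. Standardize the number, length and direction of the tracks. If starting force is inadequate, try removing or shortening a track before lowering the volume.

4. Assess injury with tetani at 100–200 Hz. Responses at 1 or 60 Hz may appear normal.

5. Calculate retention as force after hypoxia divided by the same muscle's post-injection baseline. This keeps the injection loss from being attributed to hypoxia.

6. Present N/cm² alongside retention, because better retention may not repay the force lost in delivery.

The preparation is behaving as expected when untreated muscles approach 26 N/cm² and the two punctured control groups agree. Saline values well below needle-only values call for a review of the solution and volume.

The factor of 0.7 is a starting estimate with little independent confirmation. It applies to acute tests of similar muscles and may fail with larger muscles, different needles or paths, greater volumes, or injection in vivo followed by recovery.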